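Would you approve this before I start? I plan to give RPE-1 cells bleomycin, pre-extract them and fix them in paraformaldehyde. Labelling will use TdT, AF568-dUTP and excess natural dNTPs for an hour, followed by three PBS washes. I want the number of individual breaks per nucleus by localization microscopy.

Your visible substrate shares its enzyme with a more plentiful invisible one. Whenever capacity is limited, one user's gain is another's loss. Enzymes anchored together on yeast fat droplets can make less product than the best one alone, probably through competition for surface.

Here the contest is for addition to each DNA end. TdT probably adds natural nucleotides much faster than the bulky dye, leaving some tails wholly dark. Your count will be low, making bleomycin seem gentler than it is.

Change the reaction before counting single breaks. Keep dye-dUTP in excess, at 50 µM against 10 µM total dNTPs, and incubate for about 12 hours at 37 °C in a dark, humid chamber. Then vary dNTPs and time on matched coverslips, seeking conditions where counts level off and a no-TdT control stays low.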